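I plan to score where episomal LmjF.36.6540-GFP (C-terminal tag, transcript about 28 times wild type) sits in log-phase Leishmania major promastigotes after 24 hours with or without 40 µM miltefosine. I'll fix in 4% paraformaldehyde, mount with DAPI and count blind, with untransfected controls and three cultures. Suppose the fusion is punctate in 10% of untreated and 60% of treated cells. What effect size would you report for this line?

The arithmetic takes me from 10% to 60%, so I want to check whether anything in the preparation could manufacture that gap.

My first thought is the construct. A transcript at 28 times wild type, plus a C-terminal GFP, could encourage aggregation or alter targeting. However, the same construct is present in both groups, and the question concerns this line. Even if abundance makes the fusion more prone to form puncta under drug, that is still the line's response. It would matter only if I extended the number to the native protein.

Next I consider what else miltefosine does. It is an amphiphile, and 40 µM for a day can round up, injure or kill promastigotes. Leaky cells could lose diffuse GFP and reveal existing spots, while stressed cells may become more autofluorescent. To explain the gap, this would have to affect about half of all scored cells. Drug-treated untransfected cells would expose autofluorescence, and wholesale leakage should be evident as dim, damaged cells, so I would record brightness and morphology while counting. Injury may contribute to why puncta form, but that concerns their mechanism and leaves their frequency as measured.

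Finally, I consider fixation and mounting. Paraformaldehyde can shift protein distributions somewhat, and DAPI can give yellow-green emission from polyphosphate in acidocalcisomes as well as staining the nucleus and kinetoplast. Both groups get the same handling, that DAPI signal is poorly excited at GFP wavelengths, and the untransfected cells would show it too. Neither is likely to produce a difference this large.

I would report a 50 percentage point increase in cells with punctate LmjF.36.6540-GFP, from 10% to 60%, which is a sixfold rise, with a confidence interval calculated from the three cultures. I would describe it as the response of the overexpressed fusion in this episomal line after 24 hours in 40 µM miltefosine.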